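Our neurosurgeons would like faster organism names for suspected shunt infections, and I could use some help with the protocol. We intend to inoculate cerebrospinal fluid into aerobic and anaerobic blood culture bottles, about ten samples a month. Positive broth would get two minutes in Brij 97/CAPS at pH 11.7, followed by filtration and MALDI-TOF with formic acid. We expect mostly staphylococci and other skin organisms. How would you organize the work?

Subculture untreated broth from every positive bottle as you begin the rapid preparation, and include anaerobic plates. *Cutibacterium acnes* is an important cause of shunt infection, and in BacT/ALERT blood cultures read by Vitek MS, your preparation leaves it unidentified even with formic acid. Most species work well, though *Neisseria meningitidis* often fails in seeded bottles. Both identify from colonies. With spinal fluid, assume neither success nor failure.

Run the direct method and phone through accepted names. Report a blank as "growth detected, identification pending", so that nobody takes it for an unimportant result. Then identify the colonies on the same instrument and database. Allow another 18–48 hours, possibly more for *C. acnes*, and handle any suspected meningococcus in a biosafety cabinet.

Results differ between labs, so compare direct and colony identification for these species in a few seeded bottles prepared like your samples. Expect the colonies to give the right names. Where the direct spots don't, make colony identification the reporting route for that species, and tell the surgeons to expect its name later.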